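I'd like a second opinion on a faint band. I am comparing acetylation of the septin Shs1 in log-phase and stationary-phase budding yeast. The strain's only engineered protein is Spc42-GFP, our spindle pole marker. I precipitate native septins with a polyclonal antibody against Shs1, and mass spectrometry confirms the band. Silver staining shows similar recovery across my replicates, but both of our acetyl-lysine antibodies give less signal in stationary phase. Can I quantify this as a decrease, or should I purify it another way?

Go ahead with the preparations you have. A faint band can mislead when the protein being measured carries a terminal tag, which may suppress its acetylation and calls for purification through a partner. Your GFP is on Spc42, and your antibody captures native Shs1, so that concern does not apply.

Using exposures in the linear range, divide each Shs1 acetyl signal by the amount of Shs1 recovered. Compare the growth phases across replicates, separately for each antibody. If the ratios are consistently lower, report reduced detectable Shs1 acetylation in stationary phase.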